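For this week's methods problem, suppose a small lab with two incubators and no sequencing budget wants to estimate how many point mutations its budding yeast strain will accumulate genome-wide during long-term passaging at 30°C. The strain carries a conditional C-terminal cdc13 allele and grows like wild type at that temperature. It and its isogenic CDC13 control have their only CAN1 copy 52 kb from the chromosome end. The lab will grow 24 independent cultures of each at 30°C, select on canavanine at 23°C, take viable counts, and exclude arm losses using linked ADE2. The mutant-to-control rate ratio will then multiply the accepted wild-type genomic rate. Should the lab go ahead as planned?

To multiply the genomic rate by this ratio, I need resistance to reflect point mutations, those mutations to arise at 30°C, and the allele to affect CAN1 as it affects the average gene. Scoring ADE2 removes arm losses, and most remaining resistant clones should carry small mutations. Assuming the allele is heat-sensitive, selection at 23°C limits further damage on the plates. Viable counts handle plating differences, and 24 cultures should resolve a severalfold effect.

The weak step is treating this location as typical. Cdc13 protects chromosome ends, and when it falters, resection exposes single-stranded DNA running inward from the telomere. That DNA is vulnerable to base damage and error-prone fill-in. A cell could recover with a point mutation in CAN1 while retaining its arm and ADE2, so the lab would count it even though most of the genome was never exposed.

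Is 52 kb far enough away? I cannot count on that, since resection can cover tens of kilobases, and mutagenic repair by break-induced replication can extend farther. Wild-type growth does not settle it either. Ordinary CAN1 mutation occurs at a few events per ten million divisions, so uncapping episodes far too rare to slow a culture could dominate the count. The isogenic control shares the position but lacks the defect, so the ratio does not cancel this effect.

Thirty-two ends times 52 kb is about 1.7 Mb, or 14% of the genome. If that whole region mutated ten times faster and the rest were unchanged, the genomic rate would rise about 2.3-fold, while the lab would report tenfold.

The risk of a substantial overestimate is too high to go ahead as planned. I would move the sole CAN1 copy to a site hundreds of kilobases from either end in both strains and run the same assay, which needs no sequencing. That ratio should scale the bulk of the genome, with the original reporter used separately to gauge the excess near chromosome ends.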